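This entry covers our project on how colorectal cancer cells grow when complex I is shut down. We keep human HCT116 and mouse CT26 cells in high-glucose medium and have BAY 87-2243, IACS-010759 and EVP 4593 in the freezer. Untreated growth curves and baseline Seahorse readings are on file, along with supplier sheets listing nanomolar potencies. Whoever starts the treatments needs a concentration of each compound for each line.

Most people would take a generous multiple of the listed potency and check that growth slows. However, published potencies can underdose a hundredfold, and partial blockade also slows growth.

1. Plan a separate dilution series for each line, because doses transfer poorly. Bracket 1 µM BAY 87-2243 in human cells, but reach at least 20 µM in mouse cells. For IACS-010759, bracket 1 and 5 µM respectively, and for EVP 4593, 100 and 200 nM. These starting points rest on few lines and may reflect tumour type as well as species.

2. Titrate FCCP separately in each line, so that it reveals full respiratory capacity.

3. Record basal oxygen consumption, then inject inhibitor or vehicle, oligomycin, FCCP, and rotenone with antimycin A. The last addition gives the background. If you include a slowly entering drug such as metformin, preincubate for 24 hours.

4. Calculate (treated FCCP rate − treated background) / (vehicle FCCP rate − vehicle background). Take the lowest dose giving nearly zero. This choice matters most, since basal respiration can vanish well before blockade is complete.

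5. Check solubility before making stocks, because 20 µM at 0.1% DMSO requires a 20 mM solution.

6. Treat parental and isogenic NDUFS3 knockout cells for 72 hours, supplying pyruvate and uridine so the knockouts can grow. For each genotype, percent inhibition is 100 × (1 − treated fold growth / vehicle fold growth). Inhibition of knockouts indicates off-target activity. Concentration alone cannot tell you this, as 20 µM may be specific for BAY 87-2243 yet off-target for EVP 4593.

7. Measure ATP synthesis in permeabilized cells to locate the block. It should collapse on pyruvate and malate but persist on succinate.

8. Check caspase activation. In supplemented high-glucose medium, expect slower growth with little apoptosis, so extensive activation suggests another target. This need not hold under nutrient restriction.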